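Surfaces assumed to be passive can accumulate the substance being measured. When heated-tobacco aerosol travels through tubing and a filter, successive sticks give lower, later nicotine readings, probably because deposited condensate soaks it up. Averaging the later sticks underestimates the yield, however steady they seem.

Likewise, beads used to hold membrane vesicles during RNA loading pick up RNA themselves. Some withstands washing and digestion, so every replicate overstates the vesicles' contents. In neither case does repetition remove the apparatus's contribution.

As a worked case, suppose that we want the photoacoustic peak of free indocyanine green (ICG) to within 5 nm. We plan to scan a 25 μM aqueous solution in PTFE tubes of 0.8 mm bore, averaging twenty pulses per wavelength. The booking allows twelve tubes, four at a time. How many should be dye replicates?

Every replicate has the same large wall area, about twelve times a standard cuvette's per volume, so anything retained there biases them all alike. The tube gathers ICG as the sampling line gathers nicotine, and the retained material is measured, as on the beads. For this dye, the particular result is a redshift of about 20 nm with more nearly equal bands, probably from aggregation. Twelve replicates would converge near 800 nm instead of 780.

Spend the first four tubes on ICG, water, copper sulfate and nickel sulfate. Copper calibrates the scanner, and nickel's agreement with its cuvette spectrum verifies it. A dye ring beside solid sulfate discs implicates the wall. If it appears, repeat that set in another tube material. Give the last four places to replicates only once the dye fills its cross-section and matches its cuvette curve.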